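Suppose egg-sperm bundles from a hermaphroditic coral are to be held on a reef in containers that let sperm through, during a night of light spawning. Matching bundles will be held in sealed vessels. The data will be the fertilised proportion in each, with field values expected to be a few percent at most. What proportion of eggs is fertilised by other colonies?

An embryo enters the count whichever colony supplied the sperm. Field fertilisation is therefore F = X + S, where X is outcrossing and S is selfing, together with any parthenogenesis.

Subtracting the sealed value C gives X + (S − C), which equals X only if C = S. That equality can fail: in sparse spawnings of Platygyra daedalea, bundles can self in mesh while C is zero. The cause, and the reach to other species, remain open. When F is a percent or two, S could be all of it.

Inheritance supplies the missing information. Outcrossed larvae carry another colony's alleles, whereas selfed larvae have only maternal alleles and lower heterozygosity. If k of n genotyped larvae are outcrossed, k/n estimates X/F, so

X ≈ F × k/n.

To obtain k, rear each mother's embryos separately for at least 36 hours, genotype them and all candidate parents at about 650 filtered SNPs, and assign paternity with the mother eligible as father. Report n and the number of mothers, as only sequenced survivors are represented. Without genotypes, report only 0 ≤ X ≤ F.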